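A yeast engineer would naturally assume that if tethering one enzyme to the cell's fat droplets improves production, tethering its partners will improve it further. The combination can instead make less than the best enzyme tethered alone, probably because the droplets have only so much surface.

Protein identification has a counterpart. Software assigns each mass spectrum to its best-scoring candidate sequence. Admit doubtful candidates to the database, and some win spectra that belonged to correct ones. In each case, extra participants leave less of a fixed resource for the one that matters.

Consider a worked case.

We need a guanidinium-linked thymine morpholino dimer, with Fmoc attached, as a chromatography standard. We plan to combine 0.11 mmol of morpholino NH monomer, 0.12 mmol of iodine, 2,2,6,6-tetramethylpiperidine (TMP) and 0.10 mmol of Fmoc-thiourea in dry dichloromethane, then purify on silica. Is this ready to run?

It is not. The thiourea yields a fixed quantity of carbodiimide, corresponding to the surface or the spectra, and two secondary amines can claim it. TMP's bulk does not exclude it: its adducts are the major side products. Less standard will form, and purification cannot restore the diverted material.

Reducing the TMP leaves the rival present. Replace it with 1–2 mmol of N-ethylmorpholine, a tertiary amine that cannot give a stable guanidine. Be generous, since a large excess improves yield without removing Fmoc. Add the thiourea last, and confirm that the standard's neutral mass equals thiourea plus amine minus 33.99 Da.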